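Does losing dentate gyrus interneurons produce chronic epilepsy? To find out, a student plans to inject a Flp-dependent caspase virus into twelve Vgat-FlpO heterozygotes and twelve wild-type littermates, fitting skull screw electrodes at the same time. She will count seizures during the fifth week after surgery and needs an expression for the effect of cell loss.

Write a noncarrier's daily seizure rate after surgery as S. An operated carrier has rate S + G, where G is the excess associated with genotype. Ablation adds A, so her planned subtraction yields G + A.

G cannot be assumed small. Half or more of injected, implanted Vgat-FlpO heterozygotes may seize without ablation, about as often as mice ablated weeks earlier. The evidence is limited, so she must measure this locally.

Randomizing carriers to ablation or control, with identical surgery, cancels G. A baseline then reveals whether epilepsy came first. Caspase kills upon expression, so obtaining one requires switching to an ablation she can trigger later. She should allow two weeks of recovery, record at least one baseline week of continuous video-EEG, and continue through ablation and four further weeks.

If time adds a drift D, ablated carriers change by A + D and controls by D. Therefore:

A = mean change in ablated carriers − mean change in control carriers.

She should calculate this weekly, since week five misses any early surge. Baseline seizures would limit her claim to worsened epilepsy.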